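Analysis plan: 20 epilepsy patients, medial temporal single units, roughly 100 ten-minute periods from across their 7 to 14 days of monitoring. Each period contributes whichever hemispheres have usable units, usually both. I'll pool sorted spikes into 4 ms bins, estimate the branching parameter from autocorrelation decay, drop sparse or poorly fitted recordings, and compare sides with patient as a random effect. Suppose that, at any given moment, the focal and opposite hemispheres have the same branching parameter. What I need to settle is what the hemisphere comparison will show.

Let's follow both hemispheres through the steps and see what could separate equal values. We begin by choosing periods, across which sleep, time of day and medication may all change the branching parameter. Whenever both sides contribute, those influences are matched. Only the one-sided periods can introduce an imbalance, and they would need to favour one side in a particular state. If, roughly, a fifth of the data were unpaired and their state mix differed by twenty percentage points, we would inherit only about 4% of the difference between states.

Next come the electrodes and spike sorting, which may give us fewer units on the focal side. Sampling fewer neurons lowers the autocorrelation's height, but we estimate its decay, which is largely preserved. Pooling and 4 ms binning treat both sides alike. Very sparse recordings can give unreliable estimates, but we drop those. That filter narrows the conditions we describe, and would create a side difference only if exclusion depended appreciably on both hemisphere and the underlying dynamics. Nothing given suggests an effect that large in mostly paired data.

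We should therefore expect a hemisphere difference near zero, with a confidence interval that usually includes zero and no significant effect beyond the occasional chance result. The patient term handles differences between people. Adding a period term would use the simultaneous pairing more efficiently, but should leave that conclusion unchanged.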